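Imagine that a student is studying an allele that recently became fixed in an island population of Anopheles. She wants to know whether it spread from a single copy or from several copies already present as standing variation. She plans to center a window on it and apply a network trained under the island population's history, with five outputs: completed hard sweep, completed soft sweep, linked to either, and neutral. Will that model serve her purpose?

You may remember that models like this can stumble when an allele is only partway to fixation. In mosquito simulations they call most partial hard sweeps linked, and adding partial classes with their linked counterparts recovers most of those. Different labs report different outcomes, so with a spreading allele you would try your own model on simulated partial sweeps before deciding to retrain.

But look at her allele. It has fixed. The two histories she wants to distinguish are both in the training set, and when no partial sweeps are involved, five classes are about as accurate overall as nine.

So she proceeds in the ordinary way. She uses held-out completed sweeps to see how often hard and soft are confused under the island's history. She computes the statistics around her allele just as she did for training, and compares the scores. A hard call supports a single successful copy. A soft call supports several, as expected from standing variation, although recurrent mutation can also produce that pattern. She should run the five-class model and report its call with the simulated error rate.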